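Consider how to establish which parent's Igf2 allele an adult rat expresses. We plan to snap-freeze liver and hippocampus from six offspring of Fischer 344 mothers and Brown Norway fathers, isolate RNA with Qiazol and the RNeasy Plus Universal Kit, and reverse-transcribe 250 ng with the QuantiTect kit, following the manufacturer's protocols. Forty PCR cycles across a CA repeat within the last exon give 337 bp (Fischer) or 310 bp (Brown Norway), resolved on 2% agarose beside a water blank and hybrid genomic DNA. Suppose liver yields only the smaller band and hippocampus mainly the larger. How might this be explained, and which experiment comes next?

Let's start with what the gel sees, which is the amount and mobility of DNA after forty cycles. The 310 bp band marks the Brown Norway father and the 337 bp band marks the Fischer mother. Liver then shows the expected paternal expression, while hippocampus appears to favour the maternal allele.

Could we get that without any maternal RNA? The amplicon lies within one exon, so genomic DNA would amplify, and that matters more where Igf2 RNA is scarce. But both kits include a DNA removal step, and any surviving DNA carries the alleles equally. Added to paternal transcripts, it could move us towards the hybrid DNA pattern, but not past it. A no-RT reaction is a cheap confirmation.

What if expression were simply biallelic? Late in PCR, long and short strands can form heteroduplexes that run slowly and thicken the upper band. Our hybrid genomic DNA faces the same effect, however, and amplification bias usually favours the shorter allele. If hippocampus is clearly more top-heavy than that lane, the direction is credible, although the intensities won't give us an exact percentage.

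That leaves the fact that every maternal allele here is also a Fischer allele. A regulatory variant could favour Fischer in brain regardless of parent. It would need a strong, tissue-specific effect on top of lost paternal preference, which is less economical, but this cross cannot exclude it.

So our likeliest explanation is tissue-specific imprinting, with paternal expression in liver and mainly maternal expression in hippocampus. Any minor paternal band could come from adhering meninges or vessels. Next we run the reciprocal cross, with Brown Norway mothers and Fischer fathers. If parental origin decides, liver will switch to 337 bp and hippocampus mainly to 310 bp. If hippocampus stays at 337 bp, we have a strain effect.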